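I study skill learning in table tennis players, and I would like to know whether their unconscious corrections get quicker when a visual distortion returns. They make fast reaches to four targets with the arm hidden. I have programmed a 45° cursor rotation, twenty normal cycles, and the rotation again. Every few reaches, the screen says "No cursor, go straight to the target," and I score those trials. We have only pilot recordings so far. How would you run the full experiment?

I would replace the scored trials and add a control group. Players will remember where to aim when the rotation returns, and any aiming they fail to switch off enters your score. It can then show faster learning when unconscious adaptation is unchanged or smaller.

1. Remove the incentive to aim. In both exposures, clamp the cursor to a path 15° off target for 80–100 four-target cycles. Tell players that its direction is independent of their hand, and that they must ignore it and reach straight.

2. Follow each exposure with about ten cursor-free cycles aimed at the target. Keep the preceding pause identical, as a minute costs about a quarter of the adaptation.

3. Wash out thoroughly, because leftovers also resemble savings. Restoring normal feedback immediately would expose the drift and invite strategies. Reverse the clamp until median hand angle holds within 5° of the target for six cycles, then give at least thirty normal cycles. Look for rebound after one-minute breaks.

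4. Give a second group matched normal-feedback practice before their first clamp. Washout feedback can itself lower later adaptation by a few degrees, so you need this comparison before blaming the earlier exposure for a decline. A continuously clamped group addresses fatigue but cannot settle this, and washout without feedback may leave adaptation behind.

5. Specify cycles 3–7 and the final ten as your windows beforehand, and compare entire curves with a cluster permutation test. Make tests two-sided. Early differences are less certain and need more players.

6. Verify that reaction times stay steady, aftereffects come close to late-learning levels, and players deny re-aiming.

A clamp captures only recalibration, and other tasks may behave differently. To check yours, also run the ordinary rotation with aim reported before every reach, and compare hand angle minus aim with the clamped result.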